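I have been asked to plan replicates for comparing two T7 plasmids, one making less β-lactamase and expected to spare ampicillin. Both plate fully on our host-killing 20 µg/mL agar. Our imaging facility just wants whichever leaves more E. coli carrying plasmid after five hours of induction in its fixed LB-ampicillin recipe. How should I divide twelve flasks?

Undercounting the less resistant strain isn't a concern, since both plate fully.

The marker change does alter two things together, drug survival and synthetic load, which invites crediting the wrong one. In induced T7 cultures, a retention gain can persist without ampicillin, probably owing to lower burden. But that error needs a claim about cause, or a prediction for different conditions. The facility wants a ranking in one unchanging recipe, and the winner is the same whichever mechanism puts it ahead.

I'll use six flasks per plasmid, each from a separate colony, all with ampicillin, spread evenly over three days. At five hours I'll divide selective by plain-agar counts, then report the difference with its confidence interval and recommend the better-retained plasmid.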